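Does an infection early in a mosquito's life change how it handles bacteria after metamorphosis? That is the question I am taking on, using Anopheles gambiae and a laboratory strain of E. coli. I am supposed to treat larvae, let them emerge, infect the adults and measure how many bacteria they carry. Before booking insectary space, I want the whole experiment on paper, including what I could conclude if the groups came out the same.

Each number in this experiment comes from an adult that is injected with bacteria, left for a day, ground up and plated. A difference between groups arises when something done to the larva still influences bacterial control in the adult. Equal counts could therefore just mean that I picked a larval stimulus with no lasting effect.

Heat-killed E. coli is such a stimulus in Anopheles gambiae. It appeals to me because no infection would pass through the pupa, but it leaves adult loads nearly where they would have been. Living E. coli lowers them by roughly 60–80%. Being alive is not essential, since undegradable microspheres manage about 60%. Perhaps dead cells are broken down and the stimulus has to last through metamorphosis, or perhaps one dose that cannot multiply is too weak. Under either explanation, my main treatment has to be the live culture.

First, I'll sort early fourth instars into untreated, sterile LB and live E. coli groups, adding a heat-killed group purely for comparison. Second, I'll inject 69 nL into the mesothorax, which for the live group should contain about 34,000 colony-forming units in LB. Third, I'll track emergence so that every group, including the untreated one, receives live E. coli in the thorax at five days old. Fourth, I'll measure loads 24 hours later and compare the treated adults with both controls, keeping the sexes apart.

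Last comes the wording. Bacteria from the larval injection can survive into the adult, so lower counts will be written up as immune activation across life stages. To call it priming, I would have to show that immunity had settled back to rest before the challenge.

If the heated group alone matches the controls, that won't count against an effect of infection. I'll book space for four groups and draw my conclusion from the live one.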